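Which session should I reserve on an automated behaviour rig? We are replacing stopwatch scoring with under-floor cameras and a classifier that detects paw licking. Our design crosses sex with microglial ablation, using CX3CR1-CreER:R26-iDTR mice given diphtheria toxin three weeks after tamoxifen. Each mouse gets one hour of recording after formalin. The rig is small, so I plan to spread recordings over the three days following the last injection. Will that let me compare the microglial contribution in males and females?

Stagger the injections so that every mouse receives formalin and is filmed three days after its own final dose. Balance sex and genotype across batches.

Under your current plan, different sessions would record different lesions. The toxin removes macrophages from the dorsal root ganglia even three weeks after tamoxifen, and these cells can contribute to pain. Your first two days would probably capture their absence together with that of microglia. By the third, the ganglia have refilled, whereas spinal microglia largely have not.

No classifier can tell which missing cell caused a fall in licking. That holds even if the trace shows a normal early peak and a flattened late one, which depleting macrophages can also cause.

After filming, label each animal's dorsal horn and lumbar ganglia for Iba1 and its paw skin for F4/80. Divide the densities by those of same-sex controls. You want a low spinal ratio and the other two close to one.

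The recovery schedule rests on sparse data, so pilot days 2 to 4 in both sexes before reserving the rig.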